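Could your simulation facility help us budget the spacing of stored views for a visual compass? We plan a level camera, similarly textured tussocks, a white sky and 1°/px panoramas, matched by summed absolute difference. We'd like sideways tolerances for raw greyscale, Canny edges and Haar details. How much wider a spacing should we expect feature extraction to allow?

Two of your three options blank out uniform regions as a by-product. Whenever only the baseline retains a strong distraction, its rivals' margins include the benefit of losing it.

The distraction here is the white sky, whose contrast with the plants probably makes raw matching track nearby, fast-shifting outlines. Expect raw greyscale to come about last, which would tempt you to attribute the wider spacing to feature extraction. Yet pixels with a zeroed sky can tolerate roughly a quarter of a metre in such a scene, equalling edges and beating wavelets at your resolution. That figure is thinly supported, but the true gain may be nil.

We suggest a fourth condition, using our renderer's mask to zero the sky in stored and current views. We'd report the offset at which 10% of locations err by over 22.5°, and you should credit feature extraction only with tolerance beyond that condition's.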